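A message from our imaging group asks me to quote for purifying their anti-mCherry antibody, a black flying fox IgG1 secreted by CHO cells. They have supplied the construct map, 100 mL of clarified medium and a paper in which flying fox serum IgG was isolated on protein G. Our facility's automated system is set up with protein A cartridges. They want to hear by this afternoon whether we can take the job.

A quick reply saying that our cartridges are unsuitable would wrongly treat a serum preference as a property of every flying fox antibody. Serum may mix subclasses, while their map specifies IgG1 alone, and recombinant black flying fox IgG1 purifies on protein A as well as G. I will accept the job and use protein A, without promising equal yield, which is unestablished. I'll load below capacity and check heavy chain in the load, flow-through and eluate. I will only quote for protein G if much of the intact antibody fails to bind.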